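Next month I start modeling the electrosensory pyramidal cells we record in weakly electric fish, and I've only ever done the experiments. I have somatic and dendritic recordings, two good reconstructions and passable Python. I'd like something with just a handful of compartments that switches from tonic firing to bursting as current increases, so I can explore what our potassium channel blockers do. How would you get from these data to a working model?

I'd start from the published ghostbursting model of these cells (Doiron, Laing, Longtin and Maler, 2002) and adapt it to your recordings. It has just a soma and a dendrite, and already switches from tonic firing to bursting as current rises. Backpropagating spikes broaden as dendritic potassium channels inactivate, boosting the somatic afterdepolarization until a fast doublet hits the dendritic refractory period and ends the burst.

Spend the first week or two reproducing the paper's figures unchanged, checking ModelDB for code first. Brian2 is a friendly choice because you type the equations into Python almost as printed. Start with a time step of about 0.005 ms and check that halving it leaves the burst threshold unchanged.

Next, fit leak and capacitance to your input resistance and time constant, using small hyperpolarizing steps. Use the reconstructions to estimate membrane areas, and the dendritic recordings to constrain coupling. Work with one representative cell, since bursting varies with pyramidal cell class and map. Then fit somatic spike shape and the firing rate curve, followed by dendritic spike width, the afterdepolarization and burst threshold. Tune by hand first, then give five to eight parameters to SciPy's differential evolution. Fit those features rather than raw traces, because the bursting can be chaotic.

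Represent each blocker as a 25, 50 or 75% reduction in its target conductance, in the soma and dendrite separately and then together. Location matters, since reducing dendritic potassium current should favor bursting, while broadening the somatic spike can oppose it. The original model has only generic delayed rectifiers, so you'll need to add SK and a calcium pool if you use apamin, for example. Keep the drug recordings out of the fitting, and test several good parameter sets against them.

If two compartments can't match your dendritic spike delay and attenuation, move to NEURON with three to five apical compartments. Save the full reconstructions for questions about where channels sit along the tree.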